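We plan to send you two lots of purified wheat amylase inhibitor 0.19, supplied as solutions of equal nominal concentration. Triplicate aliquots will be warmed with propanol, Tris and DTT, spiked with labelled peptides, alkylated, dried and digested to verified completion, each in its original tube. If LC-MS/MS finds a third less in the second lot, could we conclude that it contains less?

Propanol and 0.19 together catch the eye, because a low reading can mean that preparation left some of the target behind. From flour, hot propanol extraction with acetone precipitation can recover less 0.19, and less total amylase/trypsin inhibitor, than mild bicarbonate. That isn't found everywhere, so it calls for a comparison whenever you work with flour. The possible explanations require an unextracted residue, a decanted liquid or incomplete digestion.

Your procedure has none of these. The protein starts in solution, stays in one tube and is fully digested. So yes, a difference well beyond replicate scatter would mean that the second lot holds less 0.19. Prepare the aliquots as planned and report the measured concentrations.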